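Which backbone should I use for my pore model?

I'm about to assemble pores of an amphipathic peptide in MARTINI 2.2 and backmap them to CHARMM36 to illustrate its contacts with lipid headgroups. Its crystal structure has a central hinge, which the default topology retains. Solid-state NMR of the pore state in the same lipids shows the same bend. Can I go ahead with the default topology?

Yes. The assignment becomes a concern when you want pore free energies or metastability from short backmapped windows. For melittin, kinked preparation gives a higher nucleation free energy than a continuous helix, despite both looking converged. Labs' results differ, so people needing those numbers should check both assignments. The helix is their default when experiments indicate spanning helices. Your NMR, however, shows a bend within the pore itself, and straightening it would contradict that evidence. Keep the hinge, backmap, equilibrate and examine your contacts as planned.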